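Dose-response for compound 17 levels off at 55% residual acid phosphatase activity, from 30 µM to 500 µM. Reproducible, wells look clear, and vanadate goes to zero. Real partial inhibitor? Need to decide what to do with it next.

Possibly, but I'd rule out a solubility ceiling first. If compound 17 saturates near 30 µM, adding more changes nothing, and wells can look clear despite fine precipitate or colloids. Spin 30, 100 and 500 µM solutions in assay buffer at about 20,000 g for 20 minutes and measure the supernatants by UV or HPLC. Similar concentrations in all three would explain the plateau. Also repeat the curve with 0.01% Triton X-100 and constant DMSO, since loss of inhibition would suggest aggregation. Include compound plus product without enzyme to check the readout.

Next, consider whether your preparation contains two phosphatases, only one of them sensitive. Vanadate would inhibit both, so it doesn't exclude this. It is the leading suspect if you use a crude potato or wheat germ preparation, and a purer enzyme should shift the plateau.

If the compound stays dissolved and the plateau survives with pure enzyme, partial inhibition is likely. Run curves at about 0.2, 1 and 5 times Km, fit with the bottom free, and confirm with fresh powder and a binding assay.

I'd hold off on chemistry until then. Drop it if detergent abolishes the effect, try more soluble analogues if solubility is limiting, and keep a true partial inhibitor if it also works on your physiological substrate.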